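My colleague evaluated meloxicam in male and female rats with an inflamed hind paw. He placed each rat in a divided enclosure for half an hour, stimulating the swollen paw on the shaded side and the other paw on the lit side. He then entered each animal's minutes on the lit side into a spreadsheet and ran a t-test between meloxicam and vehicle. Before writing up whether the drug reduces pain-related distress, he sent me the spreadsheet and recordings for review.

Most people would begin as he did, with total light time averaged over both sexes. That comparison assumes that male and female controls both learned to escape the stimulation. In mice, one protocol can succeed in males and fail in females while their totals look similar. The evidence is limited and may not extend to rats with inflammation, but he can check his own recordings. If half his animals had no avoidance to lose, he should expect roughly half the effect.

I recommended rescoring the sessions as percent time in light in six separate five-minute blocks, with a line for each rat in panels by sex and treatment. Block six minus block one gives a shift that accounts for initial preference. A mixed model with repeated measures should include treatment, sex, block and their interactions. A sex-by-block interaction is a warning, although a nonsignificant one offers little reassurance with few rats.

My main request was a separate verdict on each sex's vehicle group. Do these rats favor shade overall yet increasingly leave it? He should report their mean shift, its confidence interval and how many moved upward. Where controls fail, he should display the data and describe meloxicam's effect as inconclusive. Such a failure shows neither an ineffective drug nor an absence of pain. Combining the sexes requires that both pass and behave comparably.

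Where controls pass, he should compare meloxicam and vehicle shifts directly and give an interval. Finding a significant rise in only the vehicle group is insufficient. Crossings will help him assess sedation, though they can vary with light time. Withdrawal thresholds will show whether reduced sensitivity might explain reduced avoidance.

Should either sex fail, his next pilot could try more frequent stimulation or prior confinement training on each side. It should include sham and unstimulated rats, and its variability should set the next sample size.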